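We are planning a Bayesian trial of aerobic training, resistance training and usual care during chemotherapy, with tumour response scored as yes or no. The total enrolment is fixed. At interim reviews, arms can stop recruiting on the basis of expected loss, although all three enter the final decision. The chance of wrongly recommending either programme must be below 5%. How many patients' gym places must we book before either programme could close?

Bookings follow from the first review's timing. False recommendations depend on the final rule and the data reaching it, and dropping arms changes those data. In one simulated three-arm Bayesian design, this raises familywise error at an unchanged total, so single-stage calculations cannot set your timing.

Simulate at least 5,000 trials with equal response rates and dropping on. Count the fraction recommending either programme. Keeping the total fixed, add one batch at a time to the first stage until that fraction is below 5%, then confirm power. With equal allocation, book places for two thirds of that stage.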